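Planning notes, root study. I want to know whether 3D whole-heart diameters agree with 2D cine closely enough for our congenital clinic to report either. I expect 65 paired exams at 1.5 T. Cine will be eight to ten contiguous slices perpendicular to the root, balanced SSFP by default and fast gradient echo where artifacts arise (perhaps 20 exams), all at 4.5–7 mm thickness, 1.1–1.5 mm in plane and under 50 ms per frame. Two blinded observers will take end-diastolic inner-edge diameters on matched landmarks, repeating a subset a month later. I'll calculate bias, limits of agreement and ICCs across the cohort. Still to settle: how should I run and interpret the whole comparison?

If this study misled your clinic despite good blinding and repeatability, I would look first for something built into the images, since both observers would faithfully reproduce it. The gradient echo substitution is one candidate. Slow end-diastolic blood near the wall gives less signal with that sequence, so the lumen may look slightly smaller than on SSFP.

A plausible shift is roughly 0.5–1 mm in diameter. A 1 mm shift in 20 of 65 exams moves the pooled bias by about 0.3 mm. If the paired differences otherwise have a standard deviation of 1.5 mm, the mixture raises it to about 1.57 mm, barely widening your limits. It would take a shift of 2–3 mm, around two pixels, to change the clinical answer. That is unlikely in readable images, especially as you switch sequence to obtain a cleaner edge. The mixture also represents what your clinic will actually report.

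Rereading likewise cannot reveal a consistent difference in cardiac phase, since whole-heart scans are often acquired in mid-diastole. Root diameter generally changes by under a millimetre between then and end-diastole, so this is also minor. Systolic 3D acquisitions could differ by about 2 mm, so compare any of those with the matching cine frame.

I would run the comparison as planned. Set the acceptable difference beforehand, perhaps limits within ±3 mm, and reformat the 3D data perpendicular to the root without seeing the cine values. Base the decision on Bland–Altman results for each diameter, using single readings as in clinic, because the wide range of congenital root sizes will flatter ICCs. Mark the gradient echo exams on the plots and report their bias as a secondary check. I expect a bias of about 1 mm or less and limits near ±3 mm. If your tolerance is met, either method can be reported, though small serial changes are best confirmed with the same method.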